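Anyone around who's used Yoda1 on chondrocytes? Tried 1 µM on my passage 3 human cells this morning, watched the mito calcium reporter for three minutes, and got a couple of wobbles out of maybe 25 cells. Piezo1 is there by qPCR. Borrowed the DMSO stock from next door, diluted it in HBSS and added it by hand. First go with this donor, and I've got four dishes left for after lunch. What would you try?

I'd go up to 10 µM, with fresh stock if you can get it. A dose of 1 µM is low for Yoda1, and a small cytosolic rise may never register in mitochondria. Delivery is the next suspect, since Yoda1 precipitates readily in buffer and the stock's history is unknown. Also check the HBSS bottle now, because you need the version with calcium.

Dilute into warm buffer just before use, mix hard, and add an equal volume at 2x, keeping final DMSO at or below 0.5%. Pipette gently against the wall, as flow alone can make chondrocytes wobble. Record a minute or two of baseline and ten minutes after dosing.

1. On the first dish, add matched DMSO, then 10 µM Yoda1, and finish with 5 µM ionomycin. That tests the addition artefact, the drug and the reporter together. If ionomycin does nothing, sort out the buffer, reporter or imaging before using another dish.
2. If Yoda1 works, repeat it on the second dish and use the last two for 3 and 20 µM.
3. If only ionomycin works, load the second dish with a cytosolic dye spectrally separate from your reporter (about 2 µM AM ester for 30 minutes, then wash and rest) and repeat. A cytosolic rise means Yoda1 works but little calcium is reaching the matrix, so try 20 µM next. A reporter can respond to ionomycin yet miss a small rise, so if yours stays flat and has lower affinity, try mito-R-GECO1 another day.
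4. If the cytosol is flat too, save the remaining dishes and test the stock on cells that respond for your neighbours, or on HUVECs.

Only with a proven stock would I blame the donor or passage. The qPCR doesn't guarantee functional surface channels, so earlier-passage cells or a second donor would be the fallback. Score the fraction of cells responding as well as their peaks, because averaging all 25 can bury a real subset.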